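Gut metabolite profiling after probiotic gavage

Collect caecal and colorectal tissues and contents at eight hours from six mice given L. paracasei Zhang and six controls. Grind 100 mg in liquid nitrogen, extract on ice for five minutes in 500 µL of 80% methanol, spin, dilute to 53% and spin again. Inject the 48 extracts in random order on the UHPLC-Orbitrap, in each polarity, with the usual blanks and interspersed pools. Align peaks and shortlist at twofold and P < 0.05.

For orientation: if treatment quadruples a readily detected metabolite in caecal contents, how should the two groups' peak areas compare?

The metabolite starts in 100 mg of caecal contents, where microbial enzymes could consume or release it. Liquid nitrogen and cold methanol largely arrest that turnover. Some then stays in the first pellet, and a very hydrophobic compound could drop out on dilution to 53% methanol and be lost in the second spin. These losses usually remove a similar fraction from both groups: at 60% recovery, one and four units become 0.6 and 2.4, preserving the ratio. Compression would require something like a solubility ceiling, which is unlikely for a typical soluble metabolite.

The dissolved portion next passes through the column to the electrospray, where only a fraction becomes ions. Co-eluting material can suppress that fraction, and very abundant compounds can saturate the response. However, equal masses of the same sample type should suffer similar suppression, and being readily detected does not imply saturation. Response per molecule would have to halve in treated samples to bring a fourfold change down to the cutoff. Diluting a pool would check this for an unusually intense peak.

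Finally, the ions become an integrated area, which can drift over the run. Random injection order spreads that drift across both groups, alignment handles modest retention shifts, and the pools reveal changes in sensitivity. Drift of roughly 10 to 20% would add scatter without erasing the difference.

Treated caecal contents should therefore give peak areas about four times those of controls for the same ion and polarity, a log2 difference near 2. The metabolite should make the shortlist unless variation between mice is large.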